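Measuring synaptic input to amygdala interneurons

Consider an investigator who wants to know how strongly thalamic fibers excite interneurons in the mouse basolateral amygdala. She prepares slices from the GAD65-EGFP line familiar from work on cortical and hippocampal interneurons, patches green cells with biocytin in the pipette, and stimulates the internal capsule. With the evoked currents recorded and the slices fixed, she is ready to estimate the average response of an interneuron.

Roughly a third of this line's fluorescent cells in the basolateral amygdala appear to be principal neurons, despite its selectivity in cortex. A pooled average therefore mixes cell classes.

Since evidence for that proportion is sparse, she should first stain tissue from several animals for CaMKII and interneuron markers, dividing CaMKII-positive green cells by total green cells examined. She must then classify every filled cell. CaMKII and densely spiny, pyramidal-like dendrites mark principal neurons, whereas VGAT-positive boutons and sparse spines mark interneurons. Only the latter belong in her average, with principal and unresolved cells tabulated separately.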